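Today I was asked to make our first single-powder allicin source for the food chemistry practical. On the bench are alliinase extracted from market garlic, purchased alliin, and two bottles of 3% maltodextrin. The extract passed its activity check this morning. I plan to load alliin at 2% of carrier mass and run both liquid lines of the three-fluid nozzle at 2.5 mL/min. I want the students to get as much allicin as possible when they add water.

My instinct is to tuck the alliinase into the middle, away from the hot air. But it survives gentle drying in maltodextrin almost intact. What I really need to prevent is reaction in flight. The middle stays liquid longest, and alliin probably diffuses there fast enough to be consumed, so following my instinct would sacrifice something over a fifth of the allicin.

I will label the inner line for alliin and the outer for alliinase. The diffusion explanation is unproven, but I can check my powder against separately dried ingredients blended at the same loadings.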